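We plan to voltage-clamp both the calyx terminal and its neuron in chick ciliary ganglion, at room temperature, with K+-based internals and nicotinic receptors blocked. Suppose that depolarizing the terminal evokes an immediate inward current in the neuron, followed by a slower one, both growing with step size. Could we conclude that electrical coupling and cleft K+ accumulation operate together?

Best answer. Your stimulating tip would be very near the membrane that reports the result. Any electrode so placed may, on losing its seal, deliver ions directly to that membrane in proportion to the command.

At mouse vestibular calyces, this mimics both components you describe, probably through K+ leaving the pipette. It is only a suspicion for your terminal electrode, but nicotinic block wouldn't exclude it, and you might credit the synapse with both effects wrongly.

Before concluding anything, confirm that the same sweeps, without leak subtraction, show the terminal's membrane capacitance and voltage-gated currents. Reject those with vanished transients and a straight current-voltage line through the origin. Next, step the neuron by +10 mV. A relaxation matching the evoked time constant within about 10%, or symmetric on and off jumps in the evoked current, would suggest artifact. Since real electrical coupling can also be symmetric, rely mainly on the terminal's record.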